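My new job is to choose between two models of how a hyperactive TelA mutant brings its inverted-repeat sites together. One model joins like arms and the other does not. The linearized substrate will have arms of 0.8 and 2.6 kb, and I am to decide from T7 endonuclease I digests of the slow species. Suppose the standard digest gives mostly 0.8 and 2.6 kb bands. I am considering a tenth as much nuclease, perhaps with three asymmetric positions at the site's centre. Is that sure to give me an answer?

A quick reading would discard the like-arm model because 1.6 and 5.2 kb bands are missing. That would be unjustified. The nuclease can cut these junctions mainly into single arms, which carry no information about pairing orientation.

So are my changes sure to work? No. Less enzyme might help if the arms come from overdigestion after normal resolution, but I don't know that they do. The junction's symmetry might instead encourage cutting of all four strands. And a site with three asymmetric positions can give either clear two-arm products or mainly single arms, for unknown reasons.

I will first mark all five sizes: 0.8 and 2.6 kb for single arms, and 1.6, 3.4 and 5.2 kb for pairs. After restriction digestion I will gel-purify each slow species, so that substrate cannot mask the 3.4 kb product.

I need a junction sample without nuclease, a linear substrate sample with nuclease, and confirmation that this mutant does not perform ordinary telomere resolution. If any of them shows arm-length DNA, I must find out why before going on.

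Then I will digest each species at 30 °C with 3, 0.3 and 0.03 units, taking samples at about 0.5, 2 and 10 minutes for a native agarose gel. If two-arm products appear before single arms, a milder digest is my first thing to try. Before trusting the asymmetric site, I will compare it with the symmetric one, using this mutant and identical digests.

Clear 1.6 and 5.2 kb bands with clean controls would show that like arms were joined. If the controls are clean but single arms dominate while uncut junction remains, I will accept the junction and choose neither model until I have measured orientation another way.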